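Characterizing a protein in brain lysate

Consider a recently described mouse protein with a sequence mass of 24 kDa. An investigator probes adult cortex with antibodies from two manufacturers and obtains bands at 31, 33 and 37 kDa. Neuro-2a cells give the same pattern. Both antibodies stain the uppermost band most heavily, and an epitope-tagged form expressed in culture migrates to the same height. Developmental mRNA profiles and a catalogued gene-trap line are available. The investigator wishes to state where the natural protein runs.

The apparent agreement at 37 kDa is weaker evidence than it seems. Different manufacturers may use overlapping immunogens, reproducing the same cross-reaction. An abundant off-target can then outshine a rare target. Because tags can reduce mobility out of proportion to their mass, the standard may coincide with that off-target while the authentic protein lies lower.

Treat each band as a separate hypothesis, using the mRNA profiles to select material rich in the target. A band must meet three conditions.

1. **It follows depletion.** This carries the most weight. Compare equal amounts of normal and knockout or knockdown lysate with every antibody. Assay the gene-trap line's transcript first, since such lines can retain full-length message.
2. **It is recognized through unrelated regions.** Locate the immunogens on the sequence and, if they overlap, add an antibody to a distant region, such as the other terminus.
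3. **It migrates consistently with untagged protein.** Run untagged, tagged and vector-only transfections together, detecting the protein itself.

A band that survives effective depletion is probably nonspecific, whether bright or faint. Without these controls, the investigator can report three apparent sizes but cannot say which belongs to the protein.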